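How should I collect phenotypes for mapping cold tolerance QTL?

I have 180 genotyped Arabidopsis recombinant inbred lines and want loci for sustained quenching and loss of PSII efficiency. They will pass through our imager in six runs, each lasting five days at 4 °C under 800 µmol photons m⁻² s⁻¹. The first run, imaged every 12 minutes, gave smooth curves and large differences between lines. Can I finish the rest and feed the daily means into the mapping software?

Test your imaging schedule first. A QTL scan maps whatever made the lines differ, and yours may differ in sensitivity to repeated saturating flashes. These contribute very little light, yet at intervals under an hour they can markedly inhibit cold plants. Expect lower ΦPSII and Fv/Fm, and perhaps more slow quenching, which is just what you would score as poor cold tolerance. Replication will not remove that bias.

Make 60 minutes your default. Neither the threshold nor the size of the effect is well known, so run the parents for all five days with hourly, 12-minute and predawn-only imaging, shielding each group from the others' flashes. Compare Fv/Fm every day and ΦPSII at the finish. If even hourly plants trail the predawn group, go slower. Unless the 12-minute plants show no penalty, redo your first run.

For the mapping runs, step the light up gradually, allow an acclimation day, and image a warm baseline day before chilling. Then collect these traits:

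- Before dawn, record Fo and Fm to get Fv/Fm = (Fm − Fo)/Fm.
- Each hour in the light, record F′ and Fm′ to get ΦPSII = (Fm′ − F′)/Fm′ and NPQ = Fm/Fm′ − 1.
- After each reading, darken for two minutes and flash again for Fm″. Fast NPQ is Fm/Fm′ − Fm/Fm″, and slow NPQ is Fm/Fm″ − 1.

Resist extending the darkness for a cleaner separation, as that can add another stress. Remember that a slow NPQ locus could affect zeaxanthin or chloroplast movement as well as photoinhibition, and that each morning's Fm hides quenching that lasted through the night.

Include both parents in every run, randomise lines among runs, and partition each trait's variance between run and genotype. ΦPSII can be especially sensitive to run. Distrust peaks for traits that mostly reflect which run a plant was in.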